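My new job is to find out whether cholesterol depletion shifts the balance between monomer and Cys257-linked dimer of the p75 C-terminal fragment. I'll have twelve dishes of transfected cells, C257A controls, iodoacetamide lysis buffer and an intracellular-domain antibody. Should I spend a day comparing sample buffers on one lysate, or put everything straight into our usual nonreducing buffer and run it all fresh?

Mistaking some other 50 kDa protein for the dimer isn't a great risk, given the C257A controls. What bothers me is that the usual buffer is chosen entirely for the sake of my numerator. A treatment that leaves the interesting bond alone may leave unwanted associations alone too, and whatever they hold drops out of the calculation.

My denominator is monomer, and that is what this fragment can lose without reductant. It smears, probably as aggregates, even after thiol blocking. I could get inflated ratios and mistake a change in smearing for an effect of cholesterol on pairing.

So I'll spend the day. The buffer to try contains 1% β-mercaptoethanol, which clears the smear while leaving the transmembrane dimer, although that number comes from a single laboratory. I'll run it between 0% and the standard 5%, with gaps to keep diffusing reductant away from neighbouring samples. The middle condition should show both bands on a cleaner background. I'll adjust downward if dimer is lost, or a little upward if smear lingers, then give all twelve samples that buffer, with matched heating and waiting times.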